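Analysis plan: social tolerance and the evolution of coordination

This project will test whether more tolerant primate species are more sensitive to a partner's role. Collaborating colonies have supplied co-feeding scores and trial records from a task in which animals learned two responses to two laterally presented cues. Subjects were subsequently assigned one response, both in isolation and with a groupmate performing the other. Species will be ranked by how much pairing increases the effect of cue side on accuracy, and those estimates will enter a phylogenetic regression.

We will first verify that each isolated subject withheld its response to the cue it was not assigned. Go response rates, no-go response rates and absolute accuracy will be listed by individual and condition. Where both rates are near one, the baseline will be classed as uninformative. Such an animal necessarily scores about 50% at each compatibility level in a balanced session. Using its zero would credit the entire paired effect to the partner, and our ranking could reflect training history.

Colonies with affected subjects will be asked to teach go/no-go using midline cues, food for correct responses and omissions, and gradually longer waits. They will then repeat all conditions, requiring eight of ten correct before each session and a clear excess of go over no-go responding within it. Where this is impossible, we will omit those estimates from the regression and state that they neither establish nor exclude co-representation.

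Trained animals may show the effect in isolation, which could reorder the species. Since results are not uniform across laboratories, we will examine this separately at each colony.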